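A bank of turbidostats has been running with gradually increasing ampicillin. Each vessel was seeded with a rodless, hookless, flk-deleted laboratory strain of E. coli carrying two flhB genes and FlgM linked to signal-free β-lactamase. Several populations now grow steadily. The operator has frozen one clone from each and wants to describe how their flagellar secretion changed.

Periplasmic β-lactamase protects a cell however it got there. Blocking the common flhB solution therefore promotes rare alternatives, including secY (prl) mutations that admit unchanged reporter to Sec. Hence, delete fliP from every clone and read secY in those remaining resistant. About half is plausible, but that figure comes from sparse Salmonella plate evidence, so score your vessels directly.

For clones that become sensitive, sequence the original fliPQR and test a fliK deletion. Impaired pores apparently detain FliK long enough to switch FlhB, so dependence on the ruler implies no measured structure.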